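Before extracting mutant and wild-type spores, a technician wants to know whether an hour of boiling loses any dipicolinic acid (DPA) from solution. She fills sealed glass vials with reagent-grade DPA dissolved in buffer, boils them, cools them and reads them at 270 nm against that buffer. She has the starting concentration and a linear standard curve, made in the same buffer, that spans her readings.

Absorbances add, so a reading can be written as:

A270 = buffer contribution + k × c + B

Here c is the DPA concentration, k is the slope of the standard curve, and B comes from any other absorbing substances. Zeroing on buffer removes only the first term.

In a spore extract, B may include proteins and nucleotides, and it can be large enough to make DPA-less spores look normal. That is when each preparation needs an unboiled control and confirmation by terbium fluorescence.

These vials, however, hold only reagent DPA and buffer. No spore material is present to supply B, and the blank already contains everything except the analyte. The expression therefore reduces to blanked A270 = k × c, which gives:

c = blanked A270 / k

Recovery (%) = 100 × c / starting concentration

She should calculate recovery for each vial and report the mean and spread. Recovery near 100%, within measurement error, indicates no detectable loss. Her ordinary absorbance readings are sufficient for this job.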